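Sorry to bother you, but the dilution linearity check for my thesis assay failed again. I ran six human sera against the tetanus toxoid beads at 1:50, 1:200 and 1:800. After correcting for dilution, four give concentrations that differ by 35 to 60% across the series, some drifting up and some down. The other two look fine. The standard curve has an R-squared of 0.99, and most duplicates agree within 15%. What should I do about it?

My best bet is that some dilutions fall on the flat ends of your standard curve, where small signal errors become large concentration errors in either direction. An R-squared of 0.99 can hide this.

Before rerunning, fit a weighted five-parameter logistic curve and back-calculate the standards. Keep only sample readings within the range where standards recover at 80 to 120%. If the remaining dilutions agree within about 20%, you just need a better working dilution. Vaccinated people often saturate tetanus beads at 1:50.

If readings within that range still disagree, suspect serum interference. Corrected concentrations that rise with dilution suggest complement is masking bound antibody, which 10 mM EDTA in the diluent should relieve. Concentrations that fall suggest background binding. Check with BSA-coupled beads, and if those are bright, preincubate sera in diluent containing 0.5% polyvinyl alcohol and 0.8% polyvinylpyrrolidone.

Next, run the four problem sera and one good one in duplicate at 1:200, 1:800, 1:3,200 and 1:12,800, with and without EDTA. Use matching diluent for the standards, change tips at every step and transfer at least 10 µL.

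If some remain nonparallel, their antibodies may differ in avidity from the standard. Report those at one fixed, in-range dilution and note the limitation in your thesis.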